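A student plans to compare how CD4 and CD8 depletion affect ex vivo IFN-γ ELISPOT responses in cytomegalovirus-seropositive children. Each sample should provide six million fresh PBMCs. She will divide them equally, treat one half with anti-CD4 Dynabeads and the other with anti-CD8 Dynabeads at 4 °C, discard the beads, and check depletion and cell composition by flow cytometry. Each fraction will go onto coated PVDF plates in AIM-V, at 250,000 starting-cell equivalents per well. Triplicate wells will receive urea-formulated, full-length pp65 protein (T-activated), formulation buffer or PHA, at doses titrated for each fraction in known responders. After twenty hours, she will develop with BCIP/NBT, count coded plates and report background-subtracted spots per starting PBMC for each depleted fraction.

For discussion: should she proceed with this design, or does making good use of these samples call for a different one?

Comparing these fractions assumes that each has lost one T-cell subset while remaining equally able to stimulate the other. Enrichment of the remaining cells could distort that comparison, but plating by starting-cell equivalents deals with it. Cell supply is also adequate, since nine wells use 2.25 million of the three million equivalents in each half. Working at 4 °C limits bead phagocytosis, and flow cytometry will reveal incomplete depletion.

Will both fractions still be able to present this antigen? Full-length pp65 must be taken up and processed, so the assay risks failing when T cells are separated from monocytes and dendritic cells. She plates the unbound cells, which should include presenters in both halves. Monocytes carry a little CD4 and some may leave with the beads, but her composition check would show a serious loss, and titration in known responders will establish that each fraction can respond to the protein.

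Would another design make better use of the blood? A single anti-CD8 separation, with the bound cells plated as the CD8 fraction, would halve the cells needed. That is an option with peptides, which T cells can present to one another. Here it would leave the CD8 cells with few cells able to process pp65, risking falsely low counts and requiring fresh validation, all to save cells that she does not need. An undepleted arm would raise the requirement to 6.75 million cells or cost her replicates. It would also leave the difference between the two depletions unchanged, since both halves share the same baseline.

She should proceed as designed, with three million PBMCs per depletion, nine wells of 250,000 starting-cell equivalents, and the remaining 750,000 equivalents in each half for flow cytometry.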